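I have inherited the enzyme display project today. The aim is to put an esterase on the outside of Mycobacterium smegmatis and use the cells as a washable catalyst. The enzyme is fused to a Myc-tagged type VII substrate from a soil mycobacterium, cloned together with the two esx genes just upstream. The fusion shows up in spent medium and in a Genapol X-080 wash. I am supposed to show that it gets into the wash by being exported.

My instinct is to mutate the motif tyrosine, but that could stop release while leaving the wash band untouched, and I would wrongly call my signal background. I will cut out the esx pair instead, since that can clear both fractions. The promoter, ribosome-binding site and entire fusion stay as they are. Then I will blot cells, medium, wash and washed pellet from both strains, with lysis and native surface markers. There is little precedent, so I must see for myself that the fusion is still made yet reaches neither medium nor wash.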